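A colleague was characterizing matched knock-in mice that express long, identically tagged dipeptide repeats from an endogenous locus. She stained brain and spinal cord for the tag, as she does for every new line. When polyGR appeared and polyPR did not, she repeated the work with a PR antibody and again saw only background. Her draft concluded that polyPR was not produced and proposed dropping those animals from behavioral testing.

The staining was reasonable, but the conclusion does not follow. In this kind of model, expressed polyPR can be missed by both antibodies. They share a requirement for sufficient exposed epitope in fixed tissue, so the second failure adds less than it seems to. Neither visible polyGR nor the familiar nuclear signal of short, overexpressed polyPR guarantees detection.

The essential missing experiment is a sandwich immunoassay on denatured extract. She should sonicate unfixed tissue homogenized in RIPA with 2% SDS, clear it at 13,000g for 20 minutes at room temperature, and compare PR signal with wild-type and polyGR extracts. Quantitative RT-PCR spanning a common upstream exon junction and the tag should accompany it.

A positive immunoassay would change her conclusion to expression without known localization. A negative one would call for checks of sensitivity and repeat integrity. Meanwhile, the animals should stay in testing, since motor neurons can be lost without visible polyPR. She should avoid asserting a mechanism, as evidence is sparse and both conformation and low abundance remain possible.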